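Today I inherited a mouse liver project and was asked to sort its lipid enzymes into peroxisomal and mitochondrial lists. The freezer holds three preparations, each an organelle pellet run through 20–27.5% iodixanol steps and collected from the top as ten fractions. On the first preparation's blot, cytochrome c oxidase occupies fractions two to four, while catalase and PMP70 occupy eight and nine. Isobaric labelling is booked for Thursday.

Is there any reason to fractionate again? I would worry if the organelles banded at nearly the same position, as they can when cultured human cell lysate goes onto 8–18% iodixanol. In that case I would lyse gently and take nine pellets at increasing force, which can pull their profiles apart, probably through size. I would then have to watch the peroxisome/endoplasmic reticulum, reticulum/plasma membrane and lysosome/mitochondrion pairs.

But my markers lie several fractions apart, with peroxisomes towards the dense end. That is what I would expect from liver pelleted first and run on a heavier gradient. Density has already distinguished the pair, so I will use these fractions.

Iodixanol results vary between laboratories, which makes the local blot the evidence to trust. Anyone repeating this should check their own.

Thursday's booking stands. I will put each preparation in one multiplex, normalise each protein to a sum of one, and confirm that markers agree across replicates. Then I will classify, review cross-validated F1 scores and report the confident assignments.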